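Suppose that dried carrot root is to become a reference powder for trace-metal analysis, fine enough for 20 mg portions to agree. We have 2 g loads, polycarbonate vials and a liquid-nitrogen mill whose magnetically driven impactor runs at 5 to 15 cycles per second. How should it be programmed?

An adjustable intensity invites us to choose the maximum, yet useful output often peaks earlier, because harder treatment can also promote losses. Overnight hot lysis of blood spots, for instance, releases more human DNA but can make scarce malaria DNA undetectable, for unknown reasons.

Here the intensity is impactor rate, and overshooting would leave coarse fragments that make portions disagree.

Dried root can emerge twice as coarse at 15 per second as at 10, and extra grinding doesn't repair this. The evidence covers one root in one mill, so locate your own optimum. Compare 8, 10, 12 and 15 per second, using four 3-minute cycles, and measure the powders by laser diffraction. Adjust duration only after choosing the rate that grinds finest.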